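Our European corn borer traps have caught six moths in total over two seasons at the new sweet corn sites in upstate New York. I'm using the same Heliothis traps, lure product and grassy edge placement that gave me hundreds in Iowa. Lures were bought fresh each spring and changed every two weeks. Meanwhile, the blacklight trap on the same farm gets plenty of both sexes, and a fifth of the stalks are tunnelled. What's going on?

You're almost certainly using the wrong lure for the local pheromone race. Iowa corn borers are the Z race, while New York has both Z and E, and E males rarely come to a Z lure. Blacklights catch both races, and your damage shows that borers are breeding there.

To confirm it during the next flight:

- Order the E lure, often sold as New York or ECB II, and run it beside the Z lure, sold as Iowa or ECB I. Add a hybrid lure if available.
- Give each lure its own trap, at least 30 m apart, with the opening just above the grass.
- Use new traps for E and change gloves between lures, since residues can spoil the blend.

A week or two of good blacklight catches should settle it. Keep both lures running from mid-May through September afterwards, because the mix of races varies among farms and flights.

If neither catches, have Cornell Cooperative Extension verify some blacklight moths and stalk larvae, in case you have a lookalike. If they are corn borers, check for blocked trap openings and try another supplier's lures. Meanwhile, time sprays from the blacklight and from scouting for egg masses and fresh feeding, especially as tassels emerge.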